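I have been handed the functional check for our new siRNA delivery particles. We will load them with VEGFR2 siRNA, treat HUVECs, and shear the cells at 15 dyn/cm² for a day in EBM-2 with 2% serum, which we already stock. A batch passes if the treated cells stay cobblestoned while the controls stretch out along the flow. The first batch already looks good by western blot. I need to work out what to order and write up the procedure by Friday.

I need M199, or I could reject good particles. In EBM-2 with 2% serum, HUVECs align and elongate despite VEGFR2 knockdown, although shear phosphorylates the receptor there. In M199, knockdown impairs both responses, with or without growth supplements. I will therefore move the cells into M199 with 2% serum four hours before flow. Tie-2 siRNA, delivered with our established reagent, will be my positive control because it works in either medium. The evidence comes from one laboratory, so I will first compare control and VEGFR2 knockdown in both media, matching donor, serum and shear.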